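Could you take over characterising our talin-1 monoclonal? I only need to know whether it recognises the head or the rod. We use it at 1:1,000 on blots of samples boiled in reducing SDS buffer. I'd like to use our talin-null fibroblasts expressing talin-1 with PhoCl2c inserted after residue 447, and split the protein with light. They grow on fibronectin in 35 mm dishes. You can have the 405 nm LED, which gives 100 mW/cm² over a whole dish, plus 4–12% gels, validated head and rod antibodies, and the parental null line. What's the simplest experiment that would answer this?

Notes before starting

I need two fragments that I can tell apart on a blot. Cutting this construct should leave the roughly 50 kDa head attached to most of PhoCl2c, making about 75 to 80 kDa, and a rod of about 220 kDa carrying a short remnant. Uncut protein will be near 300 kDa. The gradient gel can separate those, and the validated antibodies will show whether each transferred.

Is there enough light? Five minutes gives 30 J/cm², which should cleave a useful fraction. I don't need completion, just a visible new band. The halves can be slow to separate after cleavage, but boiling in SDS pulls them apart regardless. Our antibody already works on reduced, denatured protein, so losing a folded epitope isn't a concern either.

What happens to the cells once their talin is cut? Adhesions may fail, cells may round up, and the fragments could eventually be degraded at different rates. That would matter in a long recovery, but I have no reason to wait. Calpain also cuts near this junction, so the dark sample may contain some fragments already. Those still derive from head or rod, and the reference antibodies will identify them.

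Could the insertion have destroyed the epitope? Only if the antibody binds right around residue 447, a tiny part of a very large protein. That would announce itself as a missing full-length band in the dark lane, so it needs no separate experiment.

I'll illuminate one dish for five minutes, keep a second dark, and lyse both straight away in reducing SDS buffer alongside the null line. I'll run that trio three times and probe with our monoclonal at 1:1,000, the head antibody and the rod antibody. A light-enhanced band matching the small fragment means head, and one matching the large fragment means rod. I fully expect this single round of blots to settle it.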